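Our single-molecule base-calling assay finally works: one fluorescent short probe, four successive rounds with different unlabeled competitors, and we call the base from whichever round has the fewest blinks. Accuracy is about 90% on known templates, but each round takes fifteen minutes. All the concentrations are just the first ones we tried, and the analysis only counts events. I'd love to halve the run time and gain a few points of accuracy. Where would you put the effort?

I would start with the analysis, then tune competitor concentrations, since better contrast buys both speed and accuracy.

1. Reanalyze your existing movies. A matched competitor can shorten blinks as well as make them rarer, probably by displacing the probe, so try scoring localizations per molecule, which captures both. Shortening isn't universal, so check bright times on your known templates. Then replace the minimum count with a likelihood for each base across all four rounds, using dark and bright times and allowing for each molecule's baseline rate and each competitor's strength. Train on some known templates, test on others, and leave ambiguous molecules uncalled.
2. Truncate those movies to 3, 5 and 7.5 minutes per round. If accuracy is still climbing, you need more events. If it plateaus, look for poor contrast, lost templates or carryover. A confusion matrix will expose any weak competitor.
3. Titrate each competitor separately at zero and about 0.3, 1 and 3 times its current concentration, measuring both bright time and event frequency. Aim for five to tenfold fewer localizations on matched templates with little suppression on mismatches. For 8-mers, 100 to 200 nM probe with threefold excess competitor is a reasonable start.
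4. Try doubling the probe concentration, provided background stays manageable and events remain separate. Aim for at least 20 to 30 events per unsuppressed round. If bound times are the bottleneck, warm slightly or shorten the probe by one base, then recheck discrimination.

Shuffle the round order once, because template loss can make the last round win falsely. A brief probe-only check at the end identifies dead molecules. If seven-minute rounds still fall short, repeat only the most confused pair.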